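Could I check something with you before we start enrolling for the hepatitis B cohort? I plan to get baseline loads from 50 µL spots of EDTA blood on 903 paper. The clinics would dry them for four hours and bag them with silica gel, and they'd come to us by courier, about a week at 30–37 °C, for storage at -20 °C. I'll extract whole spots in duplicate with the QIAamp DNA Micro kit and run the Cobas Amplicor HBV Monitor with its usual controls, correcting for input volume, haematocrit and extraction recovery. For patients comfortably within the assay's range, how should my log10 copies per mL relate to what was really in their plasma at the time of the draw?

The main question is whether HBV DNA survives the journey. It sits inside capsids, and once the spot is dry, nucleases and hydrolysis have very little water to work with. A week at 30–37 °C with silica gel is mild treatment for DNA, particularly when the PCR target is short. Half the templates would have to become unamplifiable to lower the result by 0.3 log10, which is unlikely in spots that stay dry. A damp spot or leaking bag could do worse, but would be an individual handling failure.

A second consideration is that whole blood contains material absent from plasma. Cell-associated HBV DNA would have to rival the plasma contribution to add 0.3 log10, whereas in clearly viraemic patients it is normally a small fraction. Haem can inhibit PCR, but silica purification removes most of it, and the assay's internal quantitation standard compensates for modest residual inhibition.

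The largest effect is the small input. At a haematocrit of 0.45, a 50 µL spot holds about 27.5 µL of plasma, and some DNA stays on the paper or column. The planned volume, haematocrit and recovery corrections address these losses, while extracting the whole spot avoids errors from uneven spreading. The remaining cost is a higher quantification limit in plasma terms, which matters little when the extract is comfortably within range.

The corrected values should therefore track plasma loads at the draw approximately one to one, with a slope near one and little systematic offset. As a rough estimate, most should fall within 0.3–0.5 log10 copies per mL of the plasma value, reflecting ordinary extraction and assay variation. The plan is sound for baseline loads in these patients.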